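# Scoring infection with a GFP-expressing rabies vaccine

When you track a reporter virus in tissue sections, you usually expect GFP to overlap with viral antigen throughout infection. In fox tonsils infected with a GFP-expressing rabies vaccine, the signals can partly separate, though the evidence is unquantified images. On day 2, some cells show GFP with moderate nucleoprotein (N) staining, while others show stronger N and no detectable GFP.

The balance can also change over time. N can accompany GFP on day 1, with the signal shifting toward N on days 2 and 3, although complete overlap on day 1 isn't established. Requiring GFP could therefore undercount later infection.

The separation occurs in fixed red fox palatine tonsil after an oral dose of 10^8 focus-forming units of SAD L16 GFP, with GFP read by its own fluorescence and N by antibody staining. Whether it extends to other species, constructs, doses, unfixed tissue or anti-GFP staining isn't established, so check there too.

One guess is that N persists in inclusion bodies while soluble GFP is lost faster. Alternatively, N-only cells could be dead remnants or phagocytes that have taken up antigen, in which case counting them all would overstate ongoing infection. N-positive cells lie mainly in the epithelium, which fits epithelial infection, but immune cells also enter that layer. Keeping both signals on record lets you score under either explanation.

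1. Start by identifying candidate infected cells by N staining, whether or not they are green. This is workable, though it isn't known to be more accurate than counting by GFP.
2. Record GFP for each cell as a provisional sign of active viral gene expression. The pairing is useful if you can clearly tell double-positive cells from N-only cells.
3. Image early, late and uninfected sections with identical settings. Set thresholds from the uninfected controls, search in the N channel, and plot cell densities and the N-only fraction by day.
4. If N-only cells are common or increasing, add cell-type markers. Intact epithelial cells with inclusions have been infected, though the virus may no longer be replicating in them.

If N-only cells stay rare, GFP alone is adequate. Otherwise, score by N when they are intact epithelial cells with inclusions, and report them separately when they are phagocytes or debris.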